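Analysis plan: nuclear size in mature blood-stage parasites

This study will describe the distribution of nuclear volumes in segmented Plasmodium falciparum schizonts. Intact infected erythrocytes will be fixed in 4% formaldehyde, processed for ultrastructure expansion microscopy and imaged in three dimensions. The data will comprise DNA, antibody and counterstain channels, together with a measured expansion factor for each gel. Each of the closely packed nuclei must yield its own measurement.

Staining. The counterstain will be DyLight 488 NHS ester (10 µg/mL), applied with DAPI and secondary antibodies for 2.5 hours in 3% BSA/PBS. Albumin is required during this incubation because it shifts the pattern to erythrocyte, parasite and nuclear membranes. Excluding it to avoid competing amines would yield a protein-density image, even in blocked gels, and forfeit the boundaries this analysis needs. Every image record will state the diluent.

Qualification. Because the approach has limited validation and no known mechanism, portions of one gel will first be stained with and without BSA. Acceptance will depend on distinct cell outlines and perinuclear rims in single planes. Brightness will not be a criterion.

Segmentation. Airyscan stacks will be sampled every 0.2–0.3 µm. Since DAPI alone can join adjacent nuclei, the NHS channel will be subtracted from it before automatic thresholding and surface generation. Objects will be reviewed for merging, fragmentation and interior loss.

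Reporting. Corrected volume will equal expanded volume divided by the cube of the linear expansion factor, and will be described as DNA-stained volume.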